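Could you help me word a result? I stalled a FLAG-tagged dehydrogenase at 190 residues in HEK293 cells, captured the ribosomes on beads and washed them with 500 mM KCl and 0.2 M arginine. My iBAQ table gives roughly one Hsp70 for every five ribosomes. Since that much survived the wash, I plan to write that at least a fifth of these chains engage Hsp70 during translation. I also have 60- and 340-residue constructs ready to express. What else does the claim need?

A stringent wash can create chaperone binding sites as well as remove chaperones. Your buffer can strip most of the 40S subunit while the chain stays on the 60S. Ribosomal segments that used to touch the 40S may then loosen and attract Hsp70. Your entire signal could come from those segments, so it is not yet a lower bound.

1. Start with the table you have. Divide each iBAQ value by the mean for large-subunit proteins, and check that the dehydrogenase is near one. Depleted small-subunit proteins, together with recovery of eIF6, which binds free 60S, indicate an exposed interface.

2. Purify all three lengths identically, making sure they span unfolded and folded states. Plot Hsp70 and eIF6 against length. Chain binding should generally change as sites emerge and become buried, whereas a flat profile points to the ribosome or tag.

3. Locate the Hsp70, since this matters most. Exchange into HEPES with 100 mM KCl, magnesium and no arginine, and crosslink with 1 mM DSBU for one hour at 25 °C. Search the spectra against the chain, every ribosomal protein and all co-purifying factors.

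4. Read both ends of each link. Ask whether the ribosomal partner lies at the tunnel exit or on the interface, as eL24 does. Links from Hsp70's substrate-binding domain and lid suggest that it holds that partner as a substrate.

5. Confirm that your chain crosslinks to something, such as uL29 at the exit. Otherwise, missing Hsp70 links tell you little.

Length-dependent occupancy with direct links to the chain would support engagement. If occupancy is flat and the links are all ribosomal, report probable ribosome-associated background and drop the claim.

This explanation is inferred from narrow evidence, so let your own checks decide. Absent links do not prove absent binding, and testing engagement in cells would take gentler purification or an in-cell measurement.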